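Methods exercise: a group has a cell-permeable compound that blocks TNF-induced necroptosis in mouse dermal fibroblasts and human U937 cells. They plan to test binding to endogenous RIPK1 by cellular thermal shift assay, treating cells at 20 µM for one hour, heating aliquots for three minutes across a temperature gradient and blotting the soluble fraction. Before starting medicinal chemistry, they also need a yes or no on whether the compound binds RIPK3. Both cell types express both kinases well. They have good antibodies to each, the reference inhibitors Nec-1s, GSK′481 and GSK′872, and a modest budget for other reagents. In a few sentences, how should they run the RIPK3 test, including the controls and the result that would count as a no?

Reprobing the RIPK1 thermal shift samples for RIPK3 is tempting, since it costs almost nothing. Expression and antibodies are good, and permeability is not a concern. An hour at 20 µM is also reasonable, provided that comfortably exceeds the concentration that protects the cells.

The difficulty is that they need an interpretable no. A ligand shifts the curve only if binding changes the temperature at which the protein becomes insoluble. For full-length RIPK3, that could be governed by its partners or its aggregation-prone interaction region, so real binding might leave the curve unchanged.

The reference compounds cannot close that gap. A shift with GSK′872 would show that this particular ligand stabilizes RIPK3, without showing that every binder must. Nec-1s and GSK′481 target RIPK1, and the latter is much weaker against the mouse protein. Nor would a RIPK1 shift settle things, because the compound could bind both kinases.

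A competition binding assay is a better use of the modest budget, because it reports occupancy without requiring stabilization. It should detect compounds that occupy the ATP pocket or distort it from nearby. It could miss binding at a remote site, but that is a less likely liability for a prospective kinase inhibitor. Human RIPK3 is the sensible target, assuming the chemistry is aimed at human use.

I would have them order a competition binding assay on recombinant human RIPK3, as a duplicate concentration series reaching 30 µM, normalized to vehicle. The first check is that GSK′872 displaces the probe potently while Nec-1s does not, and the second is that their compound stays dissolved at the top concentration. With those satisfied, less than about 20 percent displacement throughout, with no dose-related trend, counts as a no, recorded as no detectable binding at the human ATP site up to 30 µM. I am fairly confident that this is sufficient for starting chemistry, and very confident that a flat melting curve alone is not.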